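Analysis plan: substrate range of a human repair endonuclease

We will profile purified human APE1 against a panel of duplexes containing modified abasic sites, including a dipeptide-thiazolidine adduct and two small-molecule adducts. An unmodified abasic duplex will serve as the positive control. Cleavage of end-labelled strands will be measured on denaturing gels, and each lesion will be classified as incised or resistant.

Each lesion will be tested at pH 7.5 with 10 mM MgCl2 and at pH 6.8 with 0.1 mM MgCl2. The first alone would misclassify the dipeptide, mainly because high magnesium suppresses its slow incision. For the other adducts, low magnesium is simply a cheap bet.

We will titrate enzyme to its plateau, then extend incubation, sampling over 5–40 minutes. Peptide-adduct incision will require a 3′-labelled fragment migrating behind the AP product. We will assign "resistant in these buffers" only when a lesion survives excess enzyme and long incubation in both while the control is cut.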